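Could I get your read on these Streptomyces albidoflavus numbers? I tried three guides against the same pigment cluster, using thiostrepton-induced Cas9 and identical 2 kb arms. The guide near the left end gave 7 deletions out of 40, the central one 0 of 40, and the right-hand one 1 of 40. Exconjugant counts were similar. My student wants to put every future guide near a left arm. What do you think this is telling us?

I think you have one good guide and a hint that cutting near an arm helps, but no evidence that left is special. With one guide per position, sequence and location are confounded. The right-hand guide is also near an arm and did poorly. The numbers are small, too: by two-sided Fisher's test, 7 versus 0 gives p of about 0.01, but 7 versus 1 gives about 0.06.

I'd consider these explanations, in order:

- The guides differ in activity. GC-rich spacers can fold badly, and weak cutting lets wild type survive. Similar exconjugant counts before induction mainly show similar delivery.
- Distance to the arms matters. A central break needs extensive resection in both directions before reaching homology. Check whether the two end guides really are equally close to their arms.
- Repair is asymmetric at this locus. That's possible, but it wouldn't give you a rule for other clusters, since left depends on how you draw the map.

The quickest check is to plate equal spore dilutions from each construct with and without thiostrepton, keeping plasmid selection and including a no-guide control. Little killing beyond the control suggests a weak guide or broken construct. Strong killing with few deletions among survivors suggests poor repair, with escapers making up the rest.

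To test your student's idea, add two new guides at each position, matching the distances from the arms at both ends, and score two independent conjugations. If both ends win, proximity matters. If only the left wins, your student has a point for this locus. Scattered results implicate guide sequence.

Meanwhile, I'd build two or three guides per target, with one within about 1 kb of each arm, and pair the end guides for stubborn clusters. Confirm your seven by PCR from outside the arms and sequence the genome of the one you keep, since pigment loss can also come from larger deletions, especially near the chromosome ends.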